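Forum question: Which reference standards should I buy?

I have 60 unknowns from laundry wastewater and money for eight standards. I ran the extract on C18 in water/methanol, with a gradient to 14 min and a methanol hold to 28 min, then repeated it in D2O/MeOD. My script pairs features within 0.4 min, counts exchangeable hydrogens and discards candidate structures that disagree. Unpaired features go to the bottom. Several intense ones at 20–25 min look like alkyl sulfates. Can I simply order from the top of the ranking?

Best answer: Redo the pairing for everything in the methanol hold before ordering, searching the deuterated full scans from 12 min to beyond each normal retention time. Surfactants with a polar head and long apolar tail that normally elute in the hold can arrive up to about 10 min earlier in D2O/MeOD, bunched into sharper peaks. Your script would demote them or pair them with something unrelated.

Look at 14–17 min first, but keep the whole window, since some late compounds stay put. About ±0.4 min remains a sensible start for gradient peaks.

For n hydrogens on O, N or S in the neutral molecule, the negative ion gains (n−1) × 1.00628, so a simple alkyl sulfate keeps its m/z. Confirm pairs by accurate mass, corresponding fragments and homologues moving consistently. If MS/MS is missing, reacquire with an inclusion list over the wide window. Then recount and rerank.

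The evidence comes from one laboratory and column type, so check the shift by running any late surfactant you already own in both eluents.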